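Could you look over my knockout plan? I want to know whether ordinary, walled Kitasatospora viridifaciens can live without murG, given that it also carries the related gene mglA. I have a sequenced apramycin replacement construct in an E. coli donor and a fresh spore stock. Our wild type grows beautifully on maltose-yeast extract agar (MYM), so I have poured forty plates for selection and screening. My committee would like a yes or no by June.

Empty MYM plates would tempt you to call murG essential, wrongly. MglA can replace it, yet the deletion can be unrecoverable on MYM, where established mutants grow normally. Select instead on L-phase medium (LPMA), which contains 20% sucrose, at 30°C. Overlay after about 20 hours with apramycin (50 µg/mL) and nalidixic acid. Stay on LPMA through restreaking, because murG is lost at the second crossover. Confirm by PCR that no intact copy remains, then move promptly to MYM to judge growth. The evidence is qualitative, so select on MYM in parallel.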